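Can a result repeat perfectly and still omit something plentiful? Bacterial genomes assembled from short, unpaired reads can lack many of their transfer RNA genes. These sit in repeats too long for a read to span, so further sequencing loses them again.

In reptile blood, one PCR primer pair meant for the parasite *Hepatozoon* prefers its relatives. An animal carrying both can give a clean sequence of the relative alone. The mechanisms differ, but both methods consistently shortchange particular sequences.

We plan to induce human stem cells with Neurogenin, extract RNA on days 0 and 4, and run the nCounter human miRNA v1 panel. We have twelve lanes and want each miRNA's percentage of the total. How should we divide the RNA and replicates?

Those percentages depend on one assay recognising many sequences. Any that it neglects will be neglected in every replicate, enlarging the others' shares.

| Role | Genome | Blood | Neurons |
|---|---|---|---|
| Selective step | Assembly | PCR | Panel detection |
| Overlooked | tRNA genes | *Hepatozoon* | miR-124 |
| Misleading comfort | Nearly full length | Clean trace | Tight replicates |

The miR-124 entry cannot be deduced. On limited evidence, and for unknown reasons, v1 can miss it even when qRT-PCR indicates that it dominates induced neurons. Six replicates per day could agree on the wrong leader.

Reserve RNA from every replicate for qPCR, choosing targets from neuronal biology as well as from the counts. Assay miR-124 and two anchors measured well on both platforms, such as miR-302a and miR-96. For each anchor, multiply its positive-control-normalised counts by 2^(anchor Cq − miR-124 Cq). Insert the average, labelled as qPCR-derived, and recompute all shares before comparing replicates.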